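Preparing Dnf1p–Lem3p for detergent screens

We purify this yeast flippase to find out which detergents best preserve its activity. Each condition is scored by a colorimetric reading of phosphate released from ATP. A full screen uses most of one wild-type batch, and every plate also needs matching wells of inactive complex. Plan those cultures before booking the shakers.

Inactive flippase mutants can differ greatly in yield. Changing the phosphorylated aspartate can deplete both subunits, as D560N does in Drs2p–Cdc50p, while the dephosphorylation mutant E342Q purifies like wild type.

1. Make the Dnf1p equivalent of E342Q your first choice, because a control lacking protein cannot identify the active enzyme.
2. Check both subunits in pilot purifications from equal culture volumes, because evidence from one complex may not transfer.
3. Divide the usual culture volume by the mutant's yield as a fraction of wild type. If that volume is unmanageable, change mutants.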